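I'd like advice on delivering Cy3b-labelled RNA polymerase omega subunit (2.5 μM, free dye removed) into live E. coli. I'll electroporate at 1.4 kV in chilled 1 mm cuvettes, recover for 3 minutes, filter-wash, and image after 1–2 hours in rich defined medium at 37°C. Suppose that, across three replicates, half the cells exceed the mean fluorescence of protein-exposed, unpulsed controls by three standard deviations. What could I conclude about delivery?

Your unpulsed control accounts for autofluorescence and ordinary surface sticking, and removing free dye deals with the main alternative source of internal signal. The remaining question is whether the bright cells are simply those that the pulse damaged permanently.

Some will be, since 14 kV/cm kills a proportion of cells. However, it is within the normal range for E. coli electroporation, where pores open transiently and many cells reseal, and omega is small, at about 10 kDa. For damage to explain your result, about half the imaged population would have to be dead yet still retain label. After washing and 1–2 hours in rich medium, persistently leaky cells should tend to lose unbound protein, while survivors resume growth and make up more of the population. Damaged cells could be overrepresented among the very brightest, but are unlikely to account for most positives. Division also dilutes the label, so some successfully loaded cells will fall below your threshold.

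You could reasonably conclude that electroporation delivers labelled omega efficiently, with about half the cells detectably loaded at imaging and most of those probably intact. That figure describes the recovered population, so it need not equal the fraction initially loaded. Scoring elongation or division of fluorescent cells on your imaging pads would give you an exact viable, loaded fraction. Whether omega remains full length and joins RNA polymerase is a separate question, which in-gel fluorescence and single-molecule tracking could address.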